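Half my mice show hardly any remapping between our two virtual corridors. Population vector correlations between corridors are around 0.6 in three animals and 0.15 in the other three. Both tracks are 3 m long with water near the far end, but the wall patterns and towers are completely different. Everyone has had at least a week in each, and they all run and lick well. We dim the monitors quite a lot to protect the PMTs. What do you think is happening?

My best bet is that the three mice at 0.6 are barely using the visual scene. With dim screens and matching track lengths and reward positions, they can solve both corridors by running a set distance, so good licking doesn't show that they can tell them apart.

I'd work through these causes in order:

1. The cues are too faint. Check whether the split follows rig, screen position or eye condition, then interleave about ten laps with the scene blanked. If fields and anticipatory licking persist mainly in the high correlation mice, they are relying on distance or cues on the wheel. Use large, high contrast patterns and brighten the screens, protecting the PMTs with an opaque sleeve from objective to headplate. Blue gel over the monitors helps too. Check for leaks with the laser shuttered, raising brightness gradually.

2. They see the cues but have no reason to distinguish them. If blanking disrupts their fields, this becomes likelier. Put the rewards in different places, say 1.8 m and 2.7 m, without a shared visual marker, and interleave the corridors randomly for three to five sessions. Licking at the correct site on occasional unrewarded laps demonstrates discrimination.

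3. Shared signals inflate the correlation. Start and reward cells, speed tuning and neuropil can all look alike across corridors. Recompute using neuropil corrected events during running above about 5 cm/s, excluding the first 30 cm and the 50 cm before reward onward. If correlations stay high even between mismatched positions, normalise each cell's map, since a few very active cells may dominate.

Do that reanalysis today, since it needs no new data, and compare odd and even laps within each corridor. The mice at 0.15 are only remapping if their maps are reliable to begin with.

If the split survives brighter screens and separate rewards, add a distinct odour or tone to each corridor, or keep the design and relate each animal's remapping to its behavioural discrimination.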